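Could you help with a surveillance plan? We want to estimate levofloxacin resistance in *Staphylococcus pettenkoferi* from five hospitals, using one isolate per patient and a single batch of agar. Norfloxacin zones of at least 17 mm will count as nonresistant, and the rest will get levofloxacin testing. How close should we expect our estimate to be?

Your count depends on a threshold inherited from other organisms, and inherited calibrations assume that the new subjects behave like the old. Gene delivery doses measured on ordinary cells, for instance, greatly overpredict entry into cells lacking the vector's best receptor.

Your screen assumes ordinary staphylococcal zones, and nothing checks the passes, so expect an underestimate. Most passes should be correct, but the evidence is too thin for a correction factor.

In *S. pettenkoferi*, levofloxacin-resistant isolates can give 22–25 mm, probably because the normal zone is so wide, about 36 mm. Record every diameter, and measure levofloxacin minimum inhibitory concentrations for passes below roughly 30 mm. Since that trigger is unvalidated, test some larger zones too. Count values above 1 mg/L as resistant.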